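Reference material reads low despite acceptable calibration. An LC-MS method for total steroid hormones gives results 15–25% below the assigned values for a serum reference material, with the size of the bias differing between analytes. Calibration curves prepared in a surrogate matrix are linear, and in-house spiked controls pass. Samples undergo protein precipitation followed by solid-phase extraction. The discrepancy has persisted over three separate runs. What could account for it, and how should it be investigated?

The likeliest cause is incomplete release of steroids from binding proteins, or poor equilibration with the internal standard. Native analyte is then lost with the pellet while fresh spikes recover well, and differing binding affinities explain the varying bias. Equilibrate serum with internal standard for 30 to 60 minutes, then precipitate with vigorous mixing, trying zinc sulfate with methanol or a higher solvent ratio. Digesting with proteinase K before precipitation (about 0.4 mg/mL with 5 mM calcium chloride, 15 minutes at 37 °C) may also free trapped steroid. Check the gain against undigested serum and include an enzyme blank.

Next is a difference in recovery or suppression between serum and surrogate that the internal standards fail to correct. Deuterated standards can elute slightly early, so use matched carbon-13 standards or calibrate in stripped serum. Third, calibrators may be stronger than labeled, for example through stock evaporation, which controls from the same stock would conceal.

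One batch can separate these. Run the reference material in triplicate with the current and revised preparations, compare analyte to internal standard ratios in serum and surrogate extracts spiked after extraction (subtracting endogenous signal), and check your stocks against independent certified solutions. Improvement with the revised preparation implicates release or equilibration, unequal ratios implicate matrix effects, and disagreeing solutions implicate the stocks.

Check the certificate's units and handling instructions beforehand. If nothing explains the bias, try a fresh vial and exchange patient samples with a reference laboratory. Keep a native serum pool as a routine control afterward.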